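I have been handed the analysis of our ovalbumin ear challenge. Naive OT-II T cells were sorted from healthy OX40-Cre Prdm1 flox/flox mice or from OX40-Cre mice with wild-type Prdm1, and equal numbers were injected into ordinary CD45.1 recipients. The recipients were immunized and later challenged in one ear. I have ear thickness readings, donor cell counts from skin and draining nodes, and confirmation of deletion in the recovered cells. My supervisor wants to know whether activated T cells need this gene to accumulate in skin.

Most people would start by comparing donor cell counts between the two recipient groups and attributing any difference to the gene in T cells. Before I do that, I should ask which cells in the challenged animals could have lost it.

I remember that OX40-Cre is also widely active in the epidermis and hair follicles of healthy mice. If we had challenged the floxed animals themselves, I would have to treat them as keratinocyte knockouts too, and even T cell activation in their nodes could be secondary to a skin defect.

However, these ears belong to ordinary CD45.1 mice, which carry neither Cre nor the floxed allele. They received only sorted naive T cells, so their epidermis is genetically normal in both groups. Both donor types carry the knock-in, which controls for Cre itself.

The straightforward comparison therefore stands, and I need no extra animals. I will gate on CD45.2 cells, count each recipient as one observation, and compare skin counts with confidence intervals. Node counts will help me distinguish poor expansion from poor accumulation in skin, and swelling will be my secondary outcome.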